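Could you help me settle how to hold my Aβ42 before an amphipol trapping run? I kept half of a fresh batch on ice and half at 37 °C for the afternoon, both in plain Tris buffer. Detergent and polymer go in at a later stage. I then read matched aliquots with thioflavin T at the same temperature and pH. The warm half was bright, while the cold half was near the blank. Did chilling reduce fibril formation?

Yes, that is the sound interpretation. Had the monomer been incubated with amphipol, I would ask for electron micrographs first, since fibrils can grow in that mixture while barely lighting up, perhaps because polymer shields them. You took your readings before any polymer was added, so the usual comparison holds.

Subtract a buffer-plus-dye blank from each reading, confirm the difference with another batch, and report less fibril formation on ice over that interval. For the trapping run, keep the peptide cold and use it promptly.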